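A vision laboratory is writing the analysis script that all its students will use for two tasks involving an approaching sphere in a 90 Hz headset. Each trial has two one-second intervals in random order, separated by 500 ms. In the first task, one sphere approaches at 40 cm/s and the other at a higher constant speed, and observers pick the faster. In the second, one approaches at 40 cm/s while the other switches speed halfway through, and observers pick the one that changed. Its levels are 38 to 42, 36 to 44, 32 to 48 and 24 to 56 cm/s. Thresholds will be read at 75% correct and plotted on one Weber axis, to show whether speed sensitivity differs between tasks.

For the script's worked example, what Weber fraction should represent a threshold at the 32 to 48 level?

You could get three numbers from that level. The 16 cm/s step divided by the starting speed gives 0.50, the same step divided by the mean gives 0.40, and the 8 cm/s departure from the standard gives 0.20. The first looks natural, because you ask observers to detect a change. But your plot is meant to compare sensitivity, so I want equal sensitivity to land at the same height in both tasks.

In the first task, the fraction is the difference between the intervals divided by 40, so 48 against 40 is 0.20. In the second, could observers use average speed or total distance? No, because every level averages 40 cm/s and covers 40 cm. Must they then detect the step itself? That does not follow either. The changing sphere always starts slower and finishes faster than the constant one, so they can answer correctly by choosing the faster finish. At your example level, that is again 48 against 40.

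Suppose someone has a threshold of 0.20 in the first task and uses that strategy equally well in the second. They would reach threshold around 32 to 48, and a script reporting 0.40 or 0.50 would make their threshold look two or two and a half times as large, although they were making the same discrimination.

Does the shorter viewing time, or the use of both halves, rescue the full step? Having only half a second at 48 might worsen performance, but that should appear in the measured threshold. An observer using both halves gets differences from the standard of plus 8 and plus 8 in the first task, and minus 8 and plus 8 in the second. Assuming equal, independent noise in each half, those are equally discriminable, which supports the same scaling.

I would use 0.20, calculated as (48 − 40)/40, and label the axis as the fractional departure from the 40 cm/s standard. I am fairly confident that this is the right basis for your comparison, although the threshold alone cannot tell you which strategy observers used.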